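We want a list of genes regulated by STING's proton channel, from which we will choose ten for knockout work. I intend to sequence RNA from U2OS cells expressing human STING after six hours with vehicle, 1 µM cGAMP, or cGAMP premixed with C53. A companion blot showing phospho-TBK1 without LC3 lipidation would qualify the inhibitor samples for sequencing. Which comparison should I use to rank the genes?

Give C53 30 minutes after cGAMP, and rank genes by comparing that condition with cGAMP alone. In these cells, that interval lets STING reach the Golgi and travel onward with TBK1 activation intact, while vesicle deacidification and lipidation are blocked.

The premix leaves STING in puncta without its reaching the Golgi. Because phosphorylation can survive this, such samples could pass your blot, and you might spend months knocking out genes that respond to misplaced STING. The trafficking result varies from lab to lab, so establish it at your dose before making libraries.

Image STING with Golgin97 over 0–120 minutes under cGAMP alone, C53 alone, the premix and the staggered treatment. Blot LC3 and phospho-TBK1 at two hours and again at your RNA harvest. Sequence a C53-only group too, since the compound can activate STING by itself.

The delayed drug most likely works by stopping proton flow, though it may also change STING's conformation, so call the hits candidates. Pick your ten from samples in which STING visibly passed through the Golgi.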